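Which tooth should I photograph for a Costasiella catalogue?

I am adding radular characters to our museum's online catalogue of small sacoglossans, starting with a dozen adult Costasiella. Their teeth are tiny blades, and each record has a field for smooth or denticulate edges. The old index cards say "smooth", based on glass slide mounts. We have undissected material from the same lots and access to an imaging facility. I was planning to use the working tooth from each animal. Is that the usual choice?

A sacoglossan radula is built one tooth after another. New teeth move along the ascending limb, take a turn as the working tooth and retire into the descending limb, so your photograph would capture just one member of a series. In Elysia, that series can include both smooth and finely denticulate teeth, with denticles on a retired tooth while the working tooth has none. The evidence is slim, and I cannot say whether Costasiella does the same, but you can check with your own material.

1. Set each radula on its side so that the edges in both limbs show. Make an overview and number away from the working tooth in each direction.
2. Take scanning electron close-ups along every fully formed edge you can see. Coverage makes the biggest difference, so include the whole descending limb and keep going after a run of identical teeth.
3. Give each tooth its own row, with position, damage and a score of denticulate, smooth or unscorable. View it at another tilt before settling on smooth. An edge that is covered, fouled or snapped is unscorable.
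4. For each specimen, enter the number with denticles out of the number scorable, separately for each limb. Any clearly denticulate tooth establishes that the animal makes denticles.
5. Where you find both kinds, use "smooth or finely denticulate within one radula" and upload a numbered image of each. Keep "smooth" for specimens without denticles in either limb, and give coverage and resolution.

Flag the index cards as unconfirmed, since light microscopy can miss fine denticles.

Compare several adults before suggesting a cause. Wear is plausible if unused teeth are consistently denticulate and used ones smooth, but it cannot account for a smooth, fully formed tooth that has never been used. Simply describe a scattered pattern as scattered.

For mixed specimens, add a note that edge type alone will not identify the species, and direct users to other anatomy and DNA.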